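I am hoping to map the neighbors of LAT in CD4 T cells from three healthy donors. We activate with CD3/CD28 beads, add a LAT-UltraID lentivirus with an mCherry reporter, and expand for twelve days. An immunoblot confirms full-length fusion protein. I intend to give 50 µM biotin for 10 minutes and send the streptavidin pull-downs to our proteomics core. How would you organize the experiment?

The most important change is to start at 500 µM biotin for 16 hours at 37°C. Your planned pulse comes from cell lines, and in expanded primary T cells it can yield no detectable labeling even when the fusion is well expressed.

1. Verify the enzyme in a cell line using your original pulse. If that works, a blank T cell lane points toward the incubation conditions.

2. Transduce about 20% of the donor cells to limit overexpression, and sort for mCherry. Prepare untransduced cells too, along with UltraID fused to an inert protein of similar size, such as GFP.

3. Grow everything in regular biotin-containing medium. Depleting biotin to clean up the background can provoke stress and inflammatory responses.

4. Run a small pilot with 50 and 500 µM, each for 2 and 16 hours. Give every population a no-added-biotin condition, and match their activation states. Use an aqueous stock, since reaching 500 µM from 50 mM in DMSO adds 1% solvent.

5. Wash thoroughly, lyse and blot with streptavidin. Keep those washes for the pull-downs, where leftover biotin would occupy the beads.

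6. Select the smallest dose and briefest exposure at which LAT gives a clear gain over its unsupplemented lane and a pattern unlike the GFP fusion. Make sure viability, CD69 and cytokine output are unaffected.

7. Scale up, saving total lysate to measure protein abundance. Look for enrichment of established partners such as GRB2 in stimulated cells, and repeat the screen, because lists may agree only partly.

Overnight labeling pools all the neighbors from that period and can increase background. If you later want the sequence of events after stimulation, label separate cultures in consecutive windows of 2 to 3 hours.

The evidence for these values is narrow and the minimum time is unknown, so finish the pilot before booking the core.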